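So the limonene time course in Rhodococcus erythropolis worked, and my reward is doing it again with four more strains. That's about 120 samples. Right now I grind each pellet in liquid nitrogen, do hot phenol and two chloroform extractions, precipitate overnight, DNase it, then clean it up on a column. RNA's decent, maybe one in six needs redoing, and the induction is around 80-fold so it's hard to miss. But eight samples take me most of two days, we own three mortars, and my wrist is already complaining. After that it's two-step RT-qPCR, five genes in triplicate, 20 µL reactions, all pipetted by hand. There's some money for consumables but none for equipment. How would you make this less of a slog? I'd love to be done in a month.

I'd replace the mortars with high-dose lysozyme and go straight onto columns, dropping the hot phenol, chloroform and overnight precipitation. Rhodococcus resists the usual brief digest, but a large excess for an hour opens it reliably. RT-qPCR of an 80-fold induction doesn't need huge yields, and 24 preps a day is realistic.

- Freeze well-drained pellets of about 10 mg wet weight (roughly 2 to 5 mL of culture) in 2 mL screw-cap tubes, so you can lyse in the same tube.
- Resuspend in 100 µL of 40 mg/mL lysozyme and incubate at 37 °C for one hour. No SDS is needed.
- Add kit lysis buffer with reducing agent. Don't substitute TRIzol, which recovers RNA poorly after this digest.
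- Spin, add ethanol to the supernatant and run the column with on-column DNase. If DNA persists, use an RT kit with a DNA removal step.
- Run 10 µL qPCRs in duplicate, which takes you from 1,800 wells to 1,200 before controls and uses a third of the master mix. Keep your biological replicates and reference genes.
- Make cDNA in 96-well plates, dilute it fivefold and transfer 2 µL into 8 µL of mix with a borrowed multichannel. Keep each strain's time course for a given gene on one plate.

First, compare the old and new methods on split induced and uninduced samples, including an early time point, since transcripts could shift during the warm hour. Try one pellet of each new strain with your kit too. Look for intact RNA, similar fold induction and no-RT controls at least five cycles later, preferably ten.

If yields or induction disappoint, add 0.1 mm zirconia beads and about 700 µL of kit lysis buffer to a frozen pellet. Use a borrowed bead beater for three 45 second bursts at about 6 m/s, icing between, or 10 minutes flat out on a vortex with a cheap tube adapter. Avoid large steel beads, which can damage RNA. Failing that, bead beat in TRIzol and use a Direct-zol column, which still avoids phase separation.

If a core facility has a 384-well machine, the qPCR shrinks from about fifteen plates to four or five. Allow week one for the pilot, week two for cultures, week three for RNA and cDNA, and week four for qPCR and repeats. Check primer efficiency on genomic DNA from all four strains now, because mismatches discovered in week four would sink your month.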